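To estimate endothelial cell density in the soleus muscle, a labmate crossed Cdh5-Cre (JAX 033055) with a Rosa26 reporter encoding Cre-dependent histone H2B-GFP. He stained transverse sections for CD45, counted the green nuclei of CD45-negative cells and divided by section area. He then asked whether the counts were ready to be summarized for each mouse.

The reporter is confined to nuclei, which makes his count sound. This driver also recombines nearly all lumbar dorsal root and nodose neurons, probably through brief embryonic activity. That matters when imaging those ganglia, using a reporter that fills axons or expressing a functional allele. However, the sensory neurons supplying the soleus keep their nuclei in ganglia beside the spinal cord, so none can enter his count. CD45 staining already excludes labeled leukocytes. He can average the sections for each mouse and report the densities.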